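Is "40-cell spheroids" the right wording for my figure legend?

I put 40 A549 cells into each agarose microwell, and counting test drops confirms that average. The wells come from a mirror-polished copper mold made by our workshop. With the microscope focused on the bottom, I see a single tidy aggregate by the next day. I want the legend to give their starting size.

Write "40 cells seeded per well; incorporation not measured" for now. Even polished or coated molds can damage agarose on the way out, leaving crevices that catch cells with no adhesion needed. Most caught cells stay for days, so your aggregates might start with as few as half of the 40. Support for that figure is slim, so check spare wells at your starting time. Image from the rim downward and subtract every cell outside the aggregate from your delivered count. Forty remains a ceiling until you see bare walls.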